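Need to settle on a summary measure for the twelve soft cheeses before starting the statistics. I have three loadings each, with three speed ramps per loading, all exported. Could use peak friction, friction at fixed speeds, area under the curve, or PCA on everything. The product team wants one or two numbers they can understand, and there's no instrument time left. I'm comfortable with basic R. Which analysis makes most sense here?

I'd use first-ramp friction at two fixed speeds, which the product team can read as slipperiness under slow and fast rubbing. Peaks are noisy, and area under the curve can give very different curves the same score.

1. Plot all the curves against log speed and exclude only documented faults.
2. Use each loading's first ramp, as it is closest to the intact cheese. Sliding may leave a fat film that lowers friction more in some cheeses than others, even when ramps two and three agree. Summarise those separately and check whether the ranking changes. A fall could also be the surfaces running in, so look for similar drift in any existing oil runs.
3. Choose the speeds before testing for differences. About 10 and 100 mm/s are sensible if both lie in the stable part of your range. Use approx() on log speed to interpolate, or average a few neighbouring points if the traces are noisy.
4. Keep one value per loading at each speed, giving 36 rows. The ramps aren't independent, so n is three per cheese.
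5. For each speed, run fit <- aov(mu ~ cheese, data = d), with cheese as a factor, then TukeyHSD(fit). Log-transform friction if the spread grows with the mean.
6. Show the cheeses in ranked order, with means and individual loadings.

Run prcomp() on the first-ramp curves as a check that the two speeds haven't missed a major shape difference. If both speeds rank the cheeses alike, give the team just one. Unless the loadings came from separate batches, your conclusions describe these particular samples, and calling low friction "creamier" would need sensory data.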